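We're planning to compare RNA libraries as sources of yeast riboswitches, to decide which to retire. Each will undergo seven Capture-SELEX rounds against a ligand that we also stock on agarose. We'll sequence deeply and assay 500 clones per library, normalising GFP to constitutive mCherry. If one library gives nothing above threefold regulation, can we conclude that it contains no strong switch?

Best answer: Most people would worry about cell-to-cell expression noise, but your mCherry normalisation addresses that.

You would, however, be inferring absence downstream of a selective step, and no amount of sampling restores what that step removed. Genome assemblies built first from short reads can omit whole gene clusters in GC-extreme bacteria despite deep coverage, possibly through library bias or collapsed repeats.

Your selective step is hybridisation to the capture oligonucleotide. RNAs with a self-paired docking sequence are depleted, so you could retire your best library.

Those RNAs can regulate more strongly than anything capture enriches, though how often is unknown. Report only "none recovered by capture". Before retiring anything, run about ten parallel rounds on your ligand agarose and screen several hundred late-round clones individually. Continue even if the pool average is flat, and retransform any outlier.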